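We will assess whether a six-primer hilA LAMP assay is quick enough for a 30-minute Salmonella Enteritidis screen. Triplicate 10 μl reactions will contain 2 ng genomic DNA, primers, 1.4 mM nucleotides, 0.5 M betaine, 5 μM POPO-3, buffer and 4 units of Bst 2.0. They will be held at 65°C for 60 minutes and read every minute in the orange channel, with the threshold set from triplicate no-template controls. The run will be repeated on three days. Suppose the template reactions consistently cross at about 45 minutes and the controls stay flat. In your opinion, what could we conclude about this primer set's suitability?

Let's suppose we reject these primers and later learn that they are fast. What could our controls have missed? Flat blanks argue against contamination and spurious amplification, and three matching days show consistency, but neither reveals something that slows every reaction equally.

We can largely dismiss scarce template, since 2 ng is roughly 400,000 genomes. With that input, a good six-primer assay would usually cross in roughly 10 to 20 minutes.

That brings us to the dye, which we never vary. POPO-3 is a highly charged dimeric cyanine that binds DNA very tightly. By stabilising duplexes, it can hinder the primer invasion and strand displacement that LAMP depends on. We need only a 1.5-fold slowdown to turn 30 minutes into 45, and at 5 μM that much or more is quite likely.

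So we can conclude that this formulation misses the target, but we cannot call the primers unsuitable. Dye inhibition is our leading suspect. We should run the same mix with a gentler dye, such as SYTO 9 or SYTO 82 at about 2 μM, alongside a POPO-3 dilution series. If crossing falls well below 30 minutes, we then check speed at the lowest load the screen must detect.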